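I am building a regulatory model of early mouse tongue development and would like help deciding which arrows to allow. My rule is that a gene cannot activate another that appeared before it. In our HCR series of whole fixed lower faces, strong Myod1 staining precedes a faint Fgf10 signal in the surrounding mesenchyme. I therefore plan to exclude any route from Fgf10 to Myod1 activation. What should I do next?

Ranking genes by their first whole-mount signal is customary, but faint facial expression can be missed, so you might discard a real connection. Increasing the probe or finding Fgf10 in other tissues cannot confirm its absence here.

Keep that arrow for now. Cryosection unfixed heads through the tongue, fix the slides, and perform HCR for both transcripts with no-probe controls. Trace each back to a negative stage in several embryos, and impose no order if they tie. Evidence for this effect is sparse, so compare the new dates with your old ones.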